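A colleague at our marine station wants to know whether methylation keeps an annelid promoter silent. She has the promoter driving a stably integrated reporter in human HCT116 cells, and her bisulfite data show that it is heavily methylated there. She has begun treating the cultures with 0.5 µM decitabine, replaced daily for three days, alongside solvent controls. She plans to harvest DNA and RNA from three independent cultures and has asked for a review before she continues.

Most people would reach for decitabine at a standard mammalian dose, and here that is the right choice.

Borrowing such a dose becomes unreliable when the drug goes into invertebrate embryos. In them, cytidine analogs can stop development while removing little methylation, so several compounds need to be piloted together. In this experiment, however, only the promoter comes from an annelid. The cells that take up the drug, incorporate it into DNA and supply the methyltransferase are HCT116, a human line in which decitabine is well established. A screen of alternative compounds is unnecessary.

She should proceed as planned. The cultures need to stay subconfluent, because demethylation depends on replication, and the daily replacement should continue, because decitabine breaks down in medium. At harvest, she should record viability, repeat the bisulfite assay on the promoter and measure reporter RNA against the solvent controls. Lower promoter methylation together with higher expression would support her idea, with the usual caution that a drug can also change expression indirectly.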